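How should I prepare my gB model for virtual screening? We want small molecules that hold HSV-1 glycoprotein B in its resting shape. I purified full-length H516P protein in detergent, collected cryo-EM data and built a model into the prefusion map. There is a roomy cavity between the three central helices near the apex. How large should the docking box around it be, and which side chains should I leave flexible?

Replace the model before drawing a box, because that cavity may be absent from resting gB. H516P traps an open, primed state whose central helices kink and splay. Closed prefusion gB needs those helices straight, just as postfusion gB does, so the proline probably disfavors both.

Express wild-type residues 31–904 with a signal peptide and an N-terminal affinity tag in human suspension cells, and extract in DDM/CHS at pH 8. With its membrane-proximal region and N-terminal tethering helix intact, roughly four fifths of the protein should be closed. Subclassify the prefusion-like particles in 3D, and build into the class with a sealed apex and straight, tightly bundled helices. Then see whether your cavity survives, and choose the box and flexible side chains from that model.

For binding assays that need uniformly closed protein, use the S392C/A527C disulfide without any proline. Dock against wild type, though, since the cross-link distorts the loop at 392. The evidence is limited and comes from detergent-solubilized gB, so count the states in your own preparation.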